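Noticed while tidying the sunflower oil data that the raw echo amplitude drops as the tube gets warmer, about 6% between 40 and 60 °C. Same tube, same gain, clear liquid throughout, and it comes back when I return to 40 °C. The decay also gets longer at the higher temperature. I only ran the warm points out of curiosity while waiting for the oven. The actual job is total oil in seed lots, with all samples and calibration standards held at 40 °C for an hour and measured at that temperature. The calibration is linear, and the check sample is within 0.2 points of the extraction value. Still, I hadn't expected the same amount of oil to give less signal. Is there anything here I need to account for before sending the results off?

No, there is nothing to correct, and you can send the results off. Your samples and standards were all equilibrated and measured at 40 °C, so the temperature effect cancels in the calibration, and the check sample supports that.

Both things you saw are normal:

- The signal falls because nuclear magnetisation is inversely proportional to absolute temperature, which is Curie's law. Going from 313 to 333 K predicts a 6.0% drop, just as you found. The oil is all still there, but its protons are slightly less aligned with the field.
- The decay lengthens because warmer oil is less viscous, so its molecules tumble faster and T2 increases.

Other small effects, such as thermal expansion and the longer relaxation times, also influence the echo amplitude, but Curie's law is enough to explain the size of your change. The recovery at 40 °C shows that the heating did no lasting harm to the signal.

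For future runs, the useful figure is about 0.3% of the reading per degree. A seed sample at 45% oil measured 3 °C too warm would read roughly 0.4 points low from this effect alone, so keep your one-hour hold and move each tube promptly into the probe. Just leave the warm points out of the calibration and state the 40 °C measurement temperature on the report.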